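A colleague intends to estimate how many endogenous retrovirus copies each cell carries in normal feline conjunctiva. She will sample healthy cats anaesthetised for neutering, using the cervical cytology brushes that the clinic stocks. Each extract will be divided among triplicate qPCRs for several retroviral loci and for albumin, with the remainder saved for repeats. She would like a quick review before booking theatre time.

These estimates arise from two amplifications of the same extract. Albumin counts genomes, and copies per diploid cell equal 2 × retroviral copies ÷ albumin copies. Total yield cancels from that ratio, but it determines how many wells she can fill and whether the single-copy denominator is measured precisely.

I would therefore change the collection device. A stiff brush looks productive, yet in healthy, anaesthetised cats at least one small flocked swab recovers about five to six times as much amplifiable host DNA on average. That brings albumin up roughly 2.5 cycles earlier, although some cats show little or no gain.

She should sample with a small Copan FLOQSwab, freeze it dry at −20 °C, and extract with the Maxwell 16 Buccal Swab LEV kit into 50 µL. Running albumin first will show how far each extract can be diluted, which matters because cats differ widely. The extra DNA should leave the true copy number unchanged while providing more template for replicates. I recommend approving the plan with flocked swabs replacing the brushes.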